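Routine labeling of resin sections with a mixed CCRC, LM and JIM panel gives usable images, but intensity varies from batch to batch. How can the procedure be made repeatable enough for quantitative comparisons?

The biggest gain comes from labeling everything you intend to compare in the same run, with sections from one reference block included every time. If you need several runs, put every treatment in each. Then standardize the following:

1. Pool and aliquot enough of each antibody for the study, because supernatant lots vary. Titrate each once and work near its plateau, often around 1:5 to 1:10.
2. Keep one lot each of anti-mouse secondary for CCRC and anti-rat for LM and JIM, and make dilutions fresh.
3. Keep each antibody's buffer constant. Ordinary PBS or TBS needs no change, but the 500 mM NaCl common in CCRC protocols can make LM and JIM binding inconsistent. If you use it, move these antibodies to separate slides, with 100 mM NaCl for washes and antibody dilutions. Not all may be sensitive, so compare both buffers on adjacent sections, with no-primary controls.
4. Match fixation, resin curing, section thickness and section age. Antibodies mainly label the resin surface, but autofluorescence increases with thickness.
5. Fix the volumes, temperature and timing, for example 30 µl per well at 22°C, two hours in primary and one in secondary, with three five-minute washes after each. Use a humid chamber and time any unmasking precisely.
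6. Use the same mountant and delay before imaging. Lock acquisition settings for each antibody, avoid saturation, and focus in the Calcofluor channel to limit bleaching.
7. Measure mean intensity within a Calcofluor wall mask, subtract the no-primary background and normalize to the reference. Treat plants as replicates and include batch in the analysis.

To locate the variation, label reference sections on three days and image a stable fluorescent slide each time. If that slide drifts too, address the microscope first. Compare intensities only within an antibody, since affinities differ.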